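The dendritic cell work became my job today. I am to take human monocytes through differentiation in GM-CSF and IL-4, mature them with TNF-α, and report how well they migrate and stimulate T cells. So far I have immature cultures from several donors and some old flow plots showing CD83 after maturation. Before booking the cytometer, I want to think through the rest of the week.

The easy route would be to drop TNF-α into the wells as they are. But the IL-4 that made these cells now works against their maturation. Keeping it could cost me half or more of the surface CCR7, along with a good share of the migration and T cell response. Would a partial feed do? Probably not, when 1 ng/mL still inhibits. Nor can removal wait until the next morning, because suppression starts within eight hours.

So the washing is where I must take care. I will gather everything, including the floating cells, spin, pour off the old medium, and wash three times with a full tube of cytokine-free RPMI. The pellet goes into fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α for 48 hours. They will remain viable dendritic cells for that long. IL-13 is no substitute, as it also lowers CCR7.

How will I know it helped? This rests on one group's serum-containing cultures, and donors vary, so I will initially split each donor three ways: immature, matured with IL-4, and matured without it. CD1a and DC-SIGN will confirm identity. Those old plots settle little, since IL-4 favors CD83-positive cells lacking CCR7 and CD25. I will stain all three, hoping for roughly half the cells to carry both CCR7 and CD25.

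For chemotaxis, I will use 8 µm pores, 500–1000 ng/mL CCL19 and five hours in RPMI with 1% human albumin. Each condition needs its own medium-only count subtracted, because IL-4 can increase background movement. The same preparations will go onto allogeneic CD4 T cells. If I want IL-12p70, I must first restimulate with soluble CD40L for 24 hours, as TNF-α alone rarely yields any.

Only then will I consider PGE₂. I should not assume that this reasoning extends to PGE₂ cocktails, LPS or CD40L maturation, or behavior in vivo.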